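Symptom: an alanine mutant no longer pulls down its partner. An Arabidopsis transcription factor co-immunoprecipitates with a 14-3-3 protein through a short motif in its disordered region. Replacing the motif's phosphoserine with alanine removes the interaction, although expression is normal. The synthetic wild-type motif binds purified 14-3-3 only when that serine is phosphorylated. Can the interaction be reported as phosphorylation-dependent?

The wild-type peptide needs its phosphate to bind, as expected for 14-3-3, which recognises the phosphate itself. Alanine substitutions mislead when a partner such as DYNLL1 binds an unphosphorylated stretch and the replacement disturbs its contacts, even outside the anchor. In that case, you would preserve the whole bound stretch and test its sites individually and jointly.

Here, the peptide comparison already demonstrates phosphate dependence without any substitution. Keep the ordinary alanine mutant, show it with the input blots and peptide data, and report the interaction as phosphorylation-dependent.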